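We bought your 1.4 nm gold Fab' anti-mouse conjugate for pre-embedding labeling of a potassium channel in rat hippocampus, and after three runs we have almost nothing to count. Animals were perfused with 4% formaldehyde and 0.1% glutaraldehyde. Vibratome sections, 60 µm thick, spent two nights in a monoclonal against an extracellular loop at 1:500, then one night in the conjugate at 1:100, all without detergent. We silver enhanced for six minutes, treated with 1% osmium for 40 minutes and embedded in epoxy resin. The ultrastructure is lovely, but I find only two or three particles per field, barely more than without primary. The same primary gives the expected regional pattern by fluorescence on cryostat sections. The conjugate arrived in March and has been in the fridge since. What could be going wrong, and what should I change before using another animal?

My best bets are poor access and osmium stripping the silver. In order of likelihood:

1. The epitope is masked or inaccessible. Permeabilize even for an extracellular loop, since the Kv4.2 loop monoclonal K57/1, for example, can label the cytoplasmic side in fixed brain. Try 1% borohydride for 10 minutes, freeze-thawing after 30% sucrose, and primary at 1:100. Sample the outer 3 µm, scoring both sides of the membrane.
2. Small grains dissolve in 1% osmium. Enhance for 8 to 12 minutes and use 0.2% for 20 minutes, or switch to gold enhancement.
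3. The reagents have deteriorated. Conjugate dotted on nitrocellulose should darken with enhancer, and it should also bind dotted mouse IgG.

Before perfusing again, enhance spare sections for 15 to 20 minutes and inspect them by light microscopy without osmium. The expected pattern implicates silver loss, short enhancement or sampling depth. If they stay blank despite working reagents and improved access, omit glutaraldehyde or use immunoperoxidase.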